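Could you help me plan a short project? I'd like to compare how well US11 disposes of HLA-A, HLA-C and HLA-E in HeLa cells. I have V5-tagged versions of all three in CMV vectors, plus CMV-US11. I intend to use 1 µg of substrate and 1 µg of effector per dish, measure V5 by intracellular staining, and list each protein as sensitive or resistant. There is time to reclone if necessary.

Settle the substrate level first. With both genes under CMV, a class I protein can bind US11 yet mostly survive, giving you a false entry in the resistant column.

Start with 1,000, 200 and 50 ng of each substrate, with or without 1 µg of US11. Add promoterless filler to reach 2 µg. HLA-A is your sensitive control. Normalize each with-to-without ratio to that of V5-CD99.

If the percentage lost rises at lower doses, use the least plasmid that stains reliably. Recloning is another option: SFFV U3-driven HLA-A with CMV-US11 shows clear degradation in HeLa at 20 hours.

Then check turnover directly, labeling for 30 minutes and sampling at 0 and 45 minutes of chase. Because you are comparing substrates, repeat at the levels they reach in infected cells too. A large excess of effector may erase selectivity.

List a protein as resistant only when it persists at demonstrably lower expression per cell, HLA-A is degraded alongside it, and US11 does not speed its turnover.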